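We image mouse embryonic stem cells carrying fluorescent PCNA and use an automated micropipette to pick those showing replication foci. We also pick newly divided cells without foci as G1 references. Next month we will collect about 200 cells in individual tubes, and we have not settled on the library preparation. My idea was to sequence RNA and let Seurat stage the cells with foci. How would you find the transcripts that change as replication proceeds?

A replicating cell carries twice as much DNA wherever forks have passed, so its genome records its progress. You should therefore sequence both DNA and RNA.

Lyse each picked cell with carboxylic acid magnetic beads. Use the supernatant for full-length RNA-seq, and amplify the retained DNA for about four million reads. Correct counts in 40–80 kb bins against your G1 references, then apply a two-state hidden Markov model. Compute the percentage of bins replicated, leaving out X, abnormal chromosomes and blacklisted regions, and retain cells at 10–90%.

Model log expression against that percentage with generalized additive models. Select genes passing a 0.05 false discovery rate with TPM of at least 1 in at least 20% of cells. Their diffusion map should track replication.

Picking by microscope still produces a pure S-phase sample, and Seurat may call over half of it G1, its fallback when both scores are negative. That would be no reason to doubt your imaging. Evidence comes from few lines, so plot the labels against replication, expecting S calls early and G2/M calls late.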